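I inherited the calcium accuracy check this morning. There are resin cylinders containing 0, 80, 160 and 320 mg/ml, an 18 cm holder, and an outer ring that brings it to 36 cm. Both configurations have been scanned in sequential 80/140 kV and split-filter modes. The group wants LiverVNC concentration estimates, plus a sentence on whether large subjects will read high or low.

My instinct says that a bigger object hardens the beam and lowers the dual-energy ratio. I can't rely on that. It can fall with a split filter yet rise in sequential scans. That pattern has thin support across scanners, so I'll first regress low-energy HU on high-energy HU for all four datasets.

What will the software do with those slopes? Its default correction takes my entry for head-sized iodine and apparently moves it in iodine's direction, further than calcium needs. Recovery is approximately (R_true − 1)/(R_effective − 1).

If my sequential trend is upward, the denominator becomes too large. I'd expect about four-fifths recovery with the ring on, and cylinders still bright after subtraction. If the split-filter trend is downward, the denominator could approach zero or change sign, pinning the image at its minimum or maximum.

Entering the 36 cm slope alone would count size twice. I'll untick the iodine correction too, choose fat and resin as bases, and calibrate each configuration separately. Every subtracted cylinder should then resemble my blank.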